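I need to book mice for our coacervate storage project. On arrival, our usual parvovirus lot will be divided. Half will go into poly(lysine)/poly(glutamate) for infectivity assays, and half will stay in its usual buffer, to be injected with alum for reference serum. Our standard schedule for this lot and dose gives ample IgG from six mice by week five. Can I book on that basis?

With a storage carrier in the project, I first trace whether it reaches the injection, since leftovers can block surfaces needed later. Parvovirus recovered from these coacervates raises less IgG with alum than free virus, possibly because polypeptides hide epitopes or compete for the adjuvant. A schedule established with free virus could then leave you short.

However, your mice receive the half that stays in buffer. It meets neither polymer nor release solution, so you are using your schedule under the conditions for which it was established. Book six mice, give the normal antigen and alum doses, and collect serum at week five.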